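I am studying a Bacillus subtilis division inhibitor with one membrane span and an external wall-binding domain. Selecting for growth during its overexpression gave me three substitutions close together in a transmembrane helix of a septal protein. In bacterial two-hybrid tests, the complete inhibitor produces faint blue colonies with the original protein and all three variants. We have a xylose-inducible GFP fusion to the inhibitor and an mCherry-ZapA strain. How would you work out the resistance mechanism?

Start by asking where the inhibitor goes in your mutants. Substitutions in one helix can eliminate septal recruitment without visibly changing a full-length two-hybrid signal, so your colonies do not establish binding in Bacillus. The imaging and the segment retest below matter most.

1. Introduce each substitution at the native locus, leaving no wild-type copy. Induce the GFP fusion and divide the number of ZapA rings containing GFP by the total number of ZapA rings. Diffuse GFP with intact rings indicates failed recruitment if blots show intact fusion at similar levels. If it degrades rapidly, delete the responsible protease in every strain compared.

2. Map the targeting segment through truncations and swaps with a protein of similar topology. Record localization and division inhibition separately, and choose by localization. The membrane span may localize faintly while inhibiting nothing, and wall-binding mutants may be harmless yet correctly placed.

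3. Test that segment against all four target versions by two-hybrid assay, with the complete inhibitor alongside. This can expose a hidden defect, but it requires a stable segment that localizes alone.

4. Co-immunoprecipitate the segment and target from Bacillus. Divide mutant recovery by wild-type recovery across biological replicates. Split fluorescent protein complementation can also show where they meet.

5. Check that depleting the target removes inhibitor localization while depleting another complex member does not. Inhibitor substitutions at the proposed interface should abolish both localization and inhibition. Predicted structures are only supporting evidence.

6. Measure lengths without inhibitor, since hyperactive division mutants are usually short.

Conclude impaired recruitment if localization is lost, segment binding falls and length is normal. Explore activation or tolerance if recruitment remains or cells are short. Evidence for this approach is narrow and lacks affinity measurements, so let your own side-by-side tests decide.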